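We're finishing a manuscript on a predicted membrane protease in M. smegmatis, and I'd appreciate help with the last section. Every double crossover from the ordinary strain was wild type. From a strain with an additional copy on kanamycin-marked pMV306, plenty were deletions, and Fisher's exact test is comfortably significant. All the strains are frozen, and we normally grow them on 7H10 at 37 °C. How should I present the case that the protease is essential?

Thaw the deleted merodiploid and see whether empty hygromycin-marked pMV306 can displace its integrated copy. Your P value establishes unequal recovery, which could also occur if healthy nulls rarely arise, lose out to siblings or die on sucrose.

Make sure the resident vector holds the only intact gene. Give one aliquot the empty vector and another an equal mass of the hygromycin vector containing the protease gene. Leave kanamycin out, select with hygromycin on 7H10 at 37 °C, and keep the plates for slow growers. Patch for loss of kanamycin resistance, then check by PCR and Southern that the empty-vector clones lack the gene entirely.

Let verified swaps per microgram decide the section. If only the control works, claim essentiality under these conditions. If both work similarly, the protease is dispensable, so passage without drug, isolate a vector-free null, measure growth and complement any phenotype. Very rare nulls need sequencing for suppressors. If neither works, use regulated depletion.

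Meanwhile, give the counts and describe a growth requirement as possible but untested.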